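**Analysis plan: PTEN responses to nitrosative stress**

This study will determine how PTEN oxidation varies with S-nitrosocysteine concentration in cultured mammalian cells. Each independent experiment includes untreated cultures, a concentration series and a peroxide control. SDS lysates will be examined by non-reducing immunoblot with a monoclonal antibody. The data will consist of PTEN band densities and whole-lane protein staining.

**Primary outcome.** We will report percent loss of reduced PTEN, defined as 100 × (1 − R_dose/R_untreated), where R is reduced-band density divided by whole-lane staining in the vehicle aliquot.

**Rationale.** The S-nitrosocysteine product can escape antibody detection even when the peroxide product is visible. Oxidized/(oxidized + reduced) would then understate oxidation, and summed PTEN would be an invalid normalizer.

**Verification.** All lysates will be freed of excess alkylator and divided for incubation with vehicle, 20 mM ascorbate or 20 mM DTT (30 minutes, 25°C, dark). Matched aliquots will share a gel after quenching in non-reducing buffer containing 100 mM maleimide. A known S-nitrosothiol will control for ascorbate activity.

**Interpretation.** Loss will be attributed to reversible oxidation if DTT restores a constant signal across concentrations. Absence of recovery with ascorbate will support a disulfide, while recovery will suggest S-nitrosation.

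**Limitations.** Band loss is not calibrated to absolute occupancy, and how widely antibodies share this problem is unknown. We will accept the two-band ratio only if both bands resolve and their sum equals the DTT signal throughout.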